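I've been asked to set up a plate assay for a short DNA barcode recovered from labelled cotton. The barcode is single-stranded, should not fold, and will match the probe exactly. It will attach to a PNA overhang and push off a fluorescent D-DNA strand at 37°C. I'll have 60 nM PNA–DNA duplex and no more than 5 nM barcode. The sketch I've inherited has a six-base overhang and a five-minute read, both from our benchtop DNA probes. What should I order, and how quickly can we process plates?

The inherited sketch assumes that six toehold bases give full speed, as they roughly do for all-DNA probes at room temperature. I can't carry that over. For one set of related, unstructured sequences, DNA invading a PNA–DNA duplex at 37°C gets faster all the way to ten bases, gaining up to a hundredfold over two. An early read with six could make a well-labelled cotton sample look nearly blank.

If the slowness comes from a combination of hard-to-break PNA–DNA pairs and the higher temperature, my barcode should behave similarly. I'll design for that and then time it.

First, I'll order a ten-base overhang and keep the displaced strand as D-DNA. Should the PNA need shortening, I'll take the bases from the duplex, where losing four pairs hardly affects speed. I'll also check the match in and next to the toehold, since an error there can cost a factor of a hundred or more.

Second, I'll estimate the wait. With duplex in large excess, 90% of the barcode reacts in 2.3/(kC), where k is the rate constant and C is the 60 nM duplex concentration. An optimistic k of 10⁵ M⁻¹s⁻¹ gives a little over 6 minutes, and 3 × 10⁴ gives about 21. Five minutes looks too short even with the better toehold.

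Third, I'll prepare barcode versions that pair with six, eight and ten overhang bases. Each goes into excess duplex in our actual extraction buffer at 37°C, beside a well without barcode. I'll record for an hour at minimum, continuing until all signals are level.

Finally, I'll subtract the blank and find when each trace reaches 90% of its final value. Ten bases stay unless a shorter version is at least as quick. For now I'll allow half an hour per plate, and I'll write the measured time into the protocol.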